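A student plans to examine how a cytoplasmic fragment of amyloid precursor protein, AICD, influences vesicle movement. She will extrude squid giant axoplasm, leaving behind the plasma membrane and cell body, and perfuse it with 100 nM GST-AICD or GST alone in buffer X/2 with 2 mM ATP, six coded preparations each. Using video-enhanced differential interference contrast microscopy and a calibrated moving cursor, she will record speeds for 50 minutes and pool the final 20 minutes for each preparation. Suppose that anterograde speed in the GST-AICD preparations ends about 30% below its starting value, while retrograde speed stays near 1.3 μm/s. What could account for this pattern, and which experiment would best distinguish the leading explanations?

Provided speeds hold steady with GST alone, AICD selectively impairs kinesin-driven transport. It could activate a kinase that inhibits kinesin, or compete for adaptors such as JIP1 that couple kinesin to cargo. The best discriminating experiment is to co-perfuse GST-AICD with inhibitors of candidate kinases, such as JNK, p38 and GSK3, alongside inhibitor-only controls.

Preserved retrograde speed argues against ATP depletion or microtubule damage, which would affect both directions. Without a cell body or plasma membrane, transcription and surface receptors cannot be responsible. Rescue by an inhibitor would implicate local kinase signalling. Persistent slowing would favour competition without proving it, and an AICD mutant lacking the adaptor-binding YENPTY motif would then be informative.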